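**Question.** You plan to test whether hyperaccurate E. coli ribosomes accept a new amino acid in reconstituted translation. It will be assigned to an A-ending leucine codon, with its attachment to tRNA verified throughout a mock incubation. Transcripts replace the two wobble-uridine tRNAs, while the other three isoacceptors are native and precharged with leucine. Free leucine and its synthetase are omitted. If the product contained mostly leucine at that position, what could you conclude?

**Model answer.** Failed charging is the obvious worry, but attachment is independently verified.

More important is that the test measures ability by the outcome of a contest. Where two substrates need one site, a workable one can appear useless beside a better one. Thus a poorly seated primer can be extended by an RNA polymerase until a particular nucleotide is added, which probably displaces it.

The loaded transcript is in the primer's position, and its challengers are native leucine tRNAs, probably strengthened by their modifications. Incorporation could therefore understate what the ribosome accepts. The result would show that the transcript lost in this mixture, and calling the amino acid incompatible might waste a usable building block.

Native tRNAs can invade a transcript's codon even on hyperaccurate ribosomes, which discriminate against third-position G:A but tolerate C:A (anticodon base first). An all-transcript set is better balanced and divides the codons more cleanly. I would rebuild the set that way and first confirm, with a distinct leucine isotopologue on each tRNA, that the intended reader dominates its codon. I would then retest the new amino acid at 10–15 µM per tRNA, increasing its carrier toward 30 µM if leucine persisted.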